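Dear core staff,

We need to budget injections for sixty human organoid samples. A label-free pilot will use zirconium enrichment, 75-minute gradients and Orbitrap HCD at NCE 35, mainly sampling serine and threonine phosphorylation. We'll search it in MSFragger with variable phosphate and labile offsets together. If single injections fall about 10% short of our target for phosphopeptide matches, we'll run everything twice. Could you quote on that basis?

We can, but your booking rests on a count that depends on how well the search reflects fragmentation. Allowing for an intact form that has mostly broken down adds scant evidence, and probably stiffens the cutoff that all matches face.

Most of your phosphates will dissociate at NCE 35, so the variable modification is that kind of allowance. The pilot will understate what one injection can deliver, perhaps by enough to make you buy sixty unnecessary runs.

At this energy, offsets alone give around 15% more label-free matches than the hybrid setup, which is comparable to your shortfall. Please process the pilot with variable phosphate removed and labile mode on. Enter 0, 79.96633, 159.93266 and 239.89899 on S, T and Y to cover up to three phosphates. Enable delta mass localization, with −18.01056 for the fragment remainder, and validate with Percolator at 1% FDR. Check unique phosphopeptides too, as they may rise less than spectra do. We suggest booking second injections only if this search also misses your target.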